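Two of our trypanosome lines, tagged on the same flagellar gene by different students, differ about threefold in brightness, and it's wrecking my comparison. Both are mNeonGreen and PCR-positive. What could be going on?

My best bet is that the students used different constructs. A positive PCR doesn't show that the lines are equivalent, so get both sets of primers and plasmid names first. In order, I'd consider these causes:

1. The tagged end or UTRs differ. C-terminal tagging usually replaces the 3′ UTR, which can easily shift expression threefold, and tag position can affect stability. The fix is to use the same design for both.
2. One line is a mixed population. Dim or negative cells pull down the average and can take over with passage. Clone by limiting dilution or thaw an early stock.
3. The number of tagged copies differs. Tagging both alleles gives roughly twice the signal, and genes in tandem arrays can vary more. Check for a remaining untagged allele by PCR and choose matching clones.
4. One fusion is faulty or misplaced. Long primers can introduce errors, and a paralogue can get tagged instead. Amplify both junctions, each with one primer outside the homology arm, sequence them, and discard any incorrect line.

The quickest way to sort these out is to grow both lines and the parent to the same mid-log density and image them live in one session with identical settings. If the gap disappears, it was culture conditions, preparation or imaging. Otherwise, plot intensity per cell. Two peaks suggest a mixture, while a uniform shift points to the construct or copy number.

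Blot the same cultures for mNeonGreen with a loading control such as PFR2. A wrong size suggests a faulty fusion, and a weaker band of the right size means less protein. Equal bands suggest poor incorporation or fluorescence, so compare whole cells with detergent-extracted cytoskeletons.

If it's still unclear, spend a fortnight remaking them with one PCR product, keeping two or three clones each. Meanwhile, ratios within a cell may rescue your existing data, but don't compare absolute intensities. Keep new to old flagellum ratios separate for each line, since C-terminal tagging can sometimes erase a preference for the old flagellum. Before inferring timing from an even ratio, confirm it with an N-terminal tag that keeps the native 3′ UTR.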